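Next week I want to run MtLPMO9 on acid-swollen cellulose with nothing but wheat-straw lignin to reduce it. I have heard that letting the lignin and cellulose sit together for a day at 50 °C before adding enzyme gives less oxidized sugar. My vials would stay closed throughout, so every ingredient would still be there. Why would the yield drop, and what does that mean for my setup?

I can't name the cause, because it remains unresolved. Perhaps warmth changes the lignin, or perhaps the donor survives while lignin covers the cellulose. Either way, closing the vials doesn't prevent the loss, whereas skipping the wait avoids it.

Other labs' findings are mixed, so before relying on any premix I'll test it against simultaneous addition, with three vials each, enzyme-free blanks and identical time with enzyme. A drop beyond my scatter would rule it out. Until a premix does at least as well, my unsoaked lignin goes in with the enzyme.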